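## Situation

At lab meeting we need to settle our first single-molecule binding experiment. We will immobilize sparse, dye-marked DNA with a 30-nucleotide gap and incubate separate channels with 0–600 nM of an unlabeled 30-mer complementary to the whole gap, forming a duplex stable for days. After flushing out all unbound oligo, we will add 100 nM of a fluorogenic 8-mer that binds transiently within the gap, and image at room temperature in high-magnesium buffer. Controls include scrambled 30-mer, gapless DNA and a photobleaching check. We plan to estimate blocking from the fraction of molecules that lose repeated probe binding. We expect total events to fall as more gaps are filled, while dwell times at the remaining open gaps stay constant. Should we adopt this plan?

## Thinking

Your readout depends on each molecule being either open or blocked throughout the movie, and on open molecules being visited often enough to recognise them. A duplex stable for days, with free oligo flushed away, should satisfy the first condition. For the second, an 8-mer at 100 nM in high magnesium would typically give repeated visits over minutes, and the channel without blocker shows directly how many open molecules you detect.

Could the blocker change dwell times as well as event counts? A shorter oligo landing beside the probe could do so through base stacking, but yours covers the whole gap, leaving no neighbouring site. Free blocker could displace a bound probe (an effect on which results differ between labs) or fill gaps during imaging, but you have removed it. The remaining open gaps should therefore be the same substrate at every concentration, and sparse immobilization keeps them from influencing one another.

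Could the probe bind a filled gap anyway? It would have to invade a stable 30-base-pair duplex with only eight bases and no toehold, which is very unlikely at room temperature. Nor should it pair appreciably with the blocker, since both are complementary to the same strand. Binding to the surface or flanking DNA would appear with gapless DNA, and nonspecific effects of added oligo would appear with the scrambled sequence. The dye mark lets you count silent molecules, while fresh probes and your bleaching check address apparent losses caused by illumination.

That leaves the meaning of the titration. Because filling is effectively irreversible, the blocked fraction reflects concentration and incubation time, and it may saturate early in your range. This would matter if you were extracting a dissociation constant, but you are estimating blocking, for which the fraction remains valid.

I am fairly confident that total events will fall in proportion to the gaps filled, with unchanged dwell times and event rates at those still open. Adopt the plan as it stands.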